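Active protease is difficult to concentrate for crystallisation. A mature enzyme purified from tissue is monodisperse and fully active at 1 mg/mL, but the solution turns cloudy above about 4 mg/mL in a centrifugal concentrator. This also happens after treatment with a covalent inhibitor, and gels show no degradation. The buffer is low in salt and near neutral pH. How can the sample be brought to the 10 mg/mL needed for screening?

Raise the salt before concentrating. Clouding of intact protein, even when inhibited, points to a solubility limit in this buffer, most likely from low ionic strength and perhaps a pH close to the isoelectric point. I would start with 300 mM NaCl in 20 mM buffer, at least one pH unit from the pI and within the enzyme's stable range.

For a quick test, add concentrated NaCl to a few microlitres of cloudy sample to reach 0.3 to 0.5 M, alongside a control given the same volume of buffer. If only the salted sample clears, you have your answer. Otherwise, screen pH from about 5 to 9 at 150 and 500 mM NaCl, concentrating small portions. If salt makes matters worse, hydrophobic association is more likely, so try 5 to 10% glycerol or 50 mM each of arginine and glutamate. Include 2 to 5 mM calcium chloride if the enzyme binds calcium, avoiding phosphate buffer.

The concentrator may also contribute, because protein near the membrane becomes far more concentrated than the bulk. Exchange into the new buffer while dilute, then spin for five minutes at a time at around 2,000 g, mixing gently between spins. If the cloudiness clears on warming, work at room temperature. Use the inhibited enzyme if it suits your structural question, since autolysis accelerates with concentration. Finish with a ten-minute spin at full microfuge speed, then measure the supernatant's concentration and recheck monodispersity.

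If it still stops short, screen at 3 to 4 mg/mL with drops of two parts protein to one part reservoir. The 10 mg/mL figure is only a convention, and less soluble proteins often crystallise well below it. Also look at the cloudy material under a microscope before discarding it. It may contain microcrystals useful as seeds, and a protein that comes out reversibly at low salt can often be crystallised by slowly dialysing the salt away.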